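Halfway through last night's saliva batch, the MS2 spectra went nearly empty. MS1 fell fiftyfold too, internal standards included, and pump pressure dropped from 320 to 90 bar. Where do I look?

Look first for a leak between the pump and the column inlet. Losing that much pressure along with the internal standards means little sample is reaching the source, and the empty MS2 spectra simply follow from weak precursors.

Run at the method flow and touch a tissue to each connection, starting at the column inlet, then the guard, preheater and injection valve. Look for salt crust or a wet oven tray. Depressurise and remake any leaking connection with a fresh ferrule, or replace the capillary. Also check for steady dripping into the purge or injector waste lines, since a leaking purge valve or rotor seal can leave everything outside dry. If pressure recovers with the injector in bypass, suspect the needle seat or loop.

Next likeliest is a pump that has lost its prime or has a stuck check valve. Last night's pressure trace helps here: a single step to a steady 90 bar suggests a fitting, while pulsing, or pressure that collapses as one solvent takes over, suggests the pump. Check bottle levels and inlet filters, purge each channel, and clean or replace the check valve if pulsing persists.

If neither is obvious, collect the column effluent for five minutes. If the volume is low, run the pump leak test, then add sections using a blanking plug until one fails. Full volume at 90 bar points instead to the wrong solvent, flow path or a damaged column.

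Saliva proteins can clog a frit until a fitting lets go, so check whether pressure was climbing beforehand. If so, replace the guard and spin the extracts again at about 15,000 g for ten minutes.

Move the remaining samples somewhere cold now. After the repair, equilibrate and confirm pressure, retention times and internal standard areas with a blank and two or three QCs. Then reinject everything since the last passing QC, checking vial volumes first because the failed injections probably consumed sample.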